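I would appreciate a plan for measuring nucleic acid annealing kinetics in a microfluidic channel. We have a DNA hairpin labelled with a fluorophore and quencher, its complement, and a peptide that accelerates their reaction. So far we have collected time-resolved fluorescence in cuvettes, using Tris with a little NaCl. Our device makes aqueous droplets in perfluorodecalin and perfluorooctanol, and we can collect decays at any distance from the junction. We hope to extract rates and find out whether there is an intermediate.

The most important change is to your buffer. At low salt, these droplets can distort a hairpin's decay even though its cuvette decay is independent of salt, and you might read that as reaction. Raising the salt removes the distortion. Arguing that salt should worsen adsorption by screening repulsion predicts the wrong trend. The interface is implicated, but how it acts is unknown.

1. Use 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 in all aqueous inlets, starting with 1 µM hairpin. Aqueous detergent should not be needed. This recipe rests on one hairpin, dye pair and carrier, so validate it.

2. Measure hairpin and annealed product in droplets and cuvettes, with and without peptide. Dilute peptide and DNA before combining them to prevent aggregation.

3. Compare the fitted components. As a rough guide, accept differences of 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime. Aim for a shared fit with reduced chi-squared below 1.1.

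4. If the formats differ, step up the salt in both until they match. If they never do, or you need low salt, revalidate with a better-passivating surfactant. Verify peptide binding at your final salt concentration.

5. Read equilibrated samples at several positions. Their decays must stay constant, since drift would imitate kinetics.

6. Mix the reactants and convert distance to time using measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, where α is the product fraction. Fix both validated references, each with amplitudes summing to one. This assumes that hairpin conformers exchange much faster than they react.

7. If structured residuals appear and then fade, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product. Here β is the intermediate fraction, t is time after excitation, and τ is shared across curves. Resolution near 10 ps can expose a 50 ps species that intensity misses. Check against longer stopped-flow traces, because a bright intermediate can pass for product.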